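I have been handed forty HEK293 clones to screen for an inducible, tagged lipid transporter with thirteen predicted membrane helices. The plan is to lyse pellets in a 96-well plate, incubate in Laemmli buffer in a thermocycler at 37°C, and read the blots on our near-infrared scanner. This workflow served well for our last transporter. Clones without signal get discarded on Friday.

I should make a duplicate plate that stays at room temperature. Even 37°C can hide a very hydrophobic protein, whatever our last transporter tolerated, so I could discard good clones. I'll digest with DNase I, add an equal volume of room-temperature 2× Laemmli buffer, and split before warming. After about 45 minutes at each temperature, I'll blot equal loads alongside matching untagged controls and check for faint bands. The evidence is sparse, so the clearest specific signal will decide. If lanes run short, the unwarmed plate takes priority.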